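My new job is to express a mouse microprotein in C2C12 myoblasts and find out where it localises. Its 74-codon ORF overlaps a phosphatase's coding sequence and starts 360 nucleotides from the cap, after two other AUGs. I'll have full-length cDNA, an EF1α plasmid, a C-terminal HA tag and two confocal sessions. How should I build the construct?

Choosing the insert's boundaries means deciding how much context a start signal needs. Cutting away known inhibitors can also cut away unrecognised help, leaving less output than before. I'm tempted to drop those 360 nucleotides to be rid of two AUGs, but I could end up spending both sessions on cells with ample transcript and nothing to stain.

An internal ORF with just its Kozak context can be bypassed by scanning ribosomes, and its native leader can more than repay the cost of upstream AUGs. That rests on a single human gene, with no known mechanism, so in mouse it's only a suspicion. A quick cell-free test won't settle it, because the gain seen with plasmids can fade with mRNA transfection and become a loss in extracts.

I'll therefore make three inserts with matching 3′ ends: ORF plus Kozak, ORF plus all 360 nucleotides, and the long version with both upstream AUGs mutated. I'll compare protein and mRNA in plasmid-transfected myoblasts, then image the best producer beside its own start-codon mutant, which should lose the signal.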